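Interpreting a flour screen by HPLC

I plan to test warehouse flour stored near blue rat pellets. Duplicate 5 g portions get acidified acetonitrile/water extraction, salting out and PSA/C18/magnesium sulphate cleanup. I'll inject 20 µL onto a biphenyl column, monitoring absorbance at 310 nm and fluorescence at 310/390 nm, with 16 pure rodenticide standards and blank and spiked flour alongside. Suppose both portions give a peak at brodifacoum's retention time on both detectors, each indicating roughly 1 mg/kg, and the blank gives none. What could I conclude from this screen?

Let's follow a brodifacoum molecule out of a pellet crumb. It is stable and very lipophilic, so it waits in dry flour essentially unchanged. Water swells the starch around it, acid keeps it mostly neutral, and within minutes of salting out it is in the acetonitrile. Its awkward moment is cleanup, where PSA can hold its acidic hydroxycoumarin group. The acid limits that loss, and your spiked flour measures it. Poor recovery would make you underestimate the level, but could not create a peak. After some uneventful hours in a shaded vial, it reaches the column intact and elutes late, at roughly 0.5 µg/mL in the injected extract if you used 10 mL of acetonitrile.

Could the blue dye or another bait ingredient travel with it and imitate it? Clean blank flour would not reveal that. However, a typical sulphonated dye mostly stays in the water or sticks to PSA, and any survivor elutes early, while an insoluble pigment leaves with the solids. An impostor would have to survive cleanup, match the retention time, fluoresce at 390 nm and share brodifacoum's ratio of fluorescence to absorbance. With both detectors giving the same concentration, substantial mimicry or masking is unlikely.

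Provided the spike recovers well, you could conclude that the sampled flour very probably contains brodifacoum at about 1 mg/kg. Pellets usually contain 25–50 mg/kg, so this corresponds to roughly 2–4% bait by weight, making it worth looking for blue fragments. Your duplicates describe that sample, and contamination across the warehouse may be patchy. Withhold the flour from food and feed use, sample other bags, and check that the pellets contain brodifacoum before naming them as the source. Report a strong presumptive positive, with LC-MS/MS confirmation if regulatory or legal action will follow.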